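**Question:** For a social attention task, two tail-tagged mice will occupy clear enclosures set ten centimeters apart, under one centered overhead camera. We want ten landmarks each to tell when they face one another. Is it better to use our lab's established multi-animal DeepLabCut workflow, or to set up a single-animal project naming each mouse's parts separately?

**Best answer:** A fixed, tagged pair in a social task resembles the case where the single-animal arrangement pays off. When bodies overlap, multi-animal mode drops keypoints, probably because it struggles to decide which animal owns them. More labels do little, while giving each individual its own named parts can recover more.

That difficulty requires the animals to meet in the image. Yours are held apart and seen from above, so there will always be empty space between them, and no contact losses to recover.

Go with the established multi-animal workflow, with two individuals and ten body parts, and label and train as you normally would.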